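The fourth to eighth trypsin digests of early rhesus placenta can yield far more epithelial cells than the first three, possibly because the enzyme must clear surface material first. Stopping early to avoid connective tissue throws the best cells away.

Likewise, adrenal tumour cells grown in gel domes migrate out and form organoids, or miniature tissues, on the surrounding plastic. Harvesting only the dome undercounts them. Both routines abandon material that holds the thing being sought.

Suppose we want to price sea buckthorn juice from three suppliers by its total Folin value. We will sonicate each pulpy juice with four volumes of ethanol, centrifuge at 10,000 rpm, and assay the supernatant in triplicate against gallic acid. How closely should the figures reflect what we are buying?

Here too, something is left behind before measurement, and whatever it holds goes uncounted. The pellet corresponds to the undigested tissue or the unharvested plastic, and probably carries reactive compounds despite sonication. Limited evidence suggests values a fifth to a third low. Unequal losses could reorder the suppliers.

Unlike the cells, these solids must eventually go, because they scatter light. Remove them after they have reacted.

1. Resuspend the extract before pipetting.
2. Run the complete Folin reaction on the cloudy aliquot, staggering tubes to equalise reaction times.
3. Filter through 0.22 μm Nylon 66 and read promptly at 760 nm.
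4. Treat standards and blanks identically.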